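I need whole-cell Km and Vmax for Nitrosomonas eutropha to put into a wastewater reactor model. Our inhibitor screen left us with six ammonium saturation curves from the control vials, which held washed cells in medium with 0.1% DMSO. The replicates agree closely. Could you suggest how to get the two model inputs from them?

Take your inputs from new, solvent-free curves. In ammonia-oxidizing bacteria, 0.1% DMSO can lower both apparent parameters by roughly 10% to a third without affecting growth. Nitrosospira multiformis seems more sensitive than Nitrosomonas europaea, but findings are mixed, so test your species.

Split four independent washed cultures between medium with and without DMSO, and fit full saturation curves separately. For each parameter, calculate paired log ratios and exponentiate mean ± t × SD/√n. Reuse the old controls only if both 95% intervals fall within your model's tolerance.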